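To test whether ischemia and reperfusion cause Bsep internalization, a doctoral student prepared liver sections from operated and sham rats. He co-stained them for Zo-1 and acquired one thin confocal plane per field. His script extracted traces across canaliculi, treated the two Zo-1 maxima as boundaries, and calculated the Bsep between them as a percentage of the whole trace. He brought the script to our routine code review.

His script finds the right landmarks, but it should measure on them. The stretch between the maxima may hold Bsep-rich microvilli or bare lumen, depending on where the plane falls. That variation is the suspected reason why an inside/total percentage discriminates poorly and can miss real retrieval altogether. Switching to central brightness over cytoplasm would keep the same ambiguity.

We recommended centering a 0.5 µm window on each Zo-1 maximum and summing the Bsep in both as M. Moving outward on each side, the next 0.5 µm contributes to N, and a deeper 1 µm of cytoplasm contributes to F. The script should return M/(N + F), with the central pixels unused. Internalization makes this number smaller.

Only traces with a deep Zo-1 valley and maxima within 15% of each other should enter, since these have membrane in the focal plane on both sides. He should then compare per-rat averages. Because the evidence favoring this measure is still narrow, he should also check that shams agree and that sections with established retrieval give reduced values.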